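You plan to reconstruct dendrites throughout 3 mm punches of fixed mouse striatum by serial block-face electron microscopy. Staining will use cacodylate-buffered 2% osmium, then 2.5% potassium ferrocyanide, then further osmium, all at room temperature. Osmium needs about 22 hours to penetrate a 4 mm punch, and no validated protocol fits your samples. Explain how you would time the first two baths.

Model answer: Both solutions must cross a thick block, but the second acts on what the first leaves behind. A penetration rule predicts when a reagent reaches the middle, and says nothing about what it removes from the exterior meanwhile.

For osmium, 22 × (3/4)² gives about 12.5 hours. Ferrocyanide, however, can extract osmium from the outside in, and eventually disintegrate tissue. Too long a bath would lose peripheral dendrites, and too short a bath would leave central ones indistinct.

Its duration must be found by testing, because laboratories disagree on what is safe. Since 17–22 hours plus further osmium can stain 2 mm brain blocks well, the test should span that range. Confirm central osmium staining, then treat pilot punches for 1.5, 6, 12, 18 and 24 hours, with the same subsequent processing. Examine rim and core by electron microscopy, reject times giving pale or crumbling surfaces, and choose the shortest with clear membranes at both depths.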